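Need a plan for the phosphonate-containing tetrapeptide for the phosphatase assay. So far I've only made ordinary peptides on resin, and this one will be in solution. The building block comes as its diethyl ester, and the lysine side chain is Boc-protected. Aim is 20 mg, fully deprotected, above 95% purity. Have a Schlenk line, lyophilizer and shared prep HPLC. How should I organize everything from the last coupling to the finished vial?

I'd purify the protected peptide, deprotect with TMSBr followed by TFA, and run one prep purification. Allow a week and start with about 100 mg of protected material, budgeting for 35 to 50% recovery. I'm assuming the termini are permanently capped or carry acid-labile groups.

1. Run the last coupling with 1.1 equivalents each of acid and HATU and 2 to 3 of DIPEA in DMF. Dilute with ethyl acetate, wash with citric acid, bicarbonate and brine, then run a flash column. This is your easiest place to remove impurities.

2. Remove any Fmoc or methyl ester now. Evaporate from toluene and dry overnight under vacuum, then pilot the next steps on 5 mg.

3. Add 15 to 20 equivalents of fresh TMSBr to the peptide in 2 to 3 mL of dry DCM at 0 °C under nitrogen. Use acetonitrile if solubility is poor, and include thioanisole for Tyr, Trp or Met. Stir overnight at room temperature.

4. Check a quenched aliquot by LC-MS. Residual ethyl esters show at +28 and +56 and need more reagent and time, often a second day. A +28 that won't shrink may be N-ethyl lysine, since TMSBr also removes Boc and exposes the amine to the ethyl bromide released. If so, repeat the pilot in acetonitrile with 3 to 4 equivalents each of thiol (as 3-mercaptopropyl silica) and triethylamine to trap it. Filter, wash the silica with aqueous methanol and check recovery, as peptide may stick.

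5. Strip the volatiles into a cold trap, then treat with 95:2.5:2.5 TFA, water and triisopropylsilane for 1 to 2 hours to clear silyl, tert-butyl and any remaining Boc groups. Concentrate, precipitate with cold ether and centrifuge.

6. Purify on C18 with 0.1% TFA, starting around 0 to 30% acetonitrile over 30 minutes. Check retention analytically before booking the prep, and load in water. If it elutes in the void, use a polar C18 column or HILIC.

7. Pool fractions above 95%, lyophilise, and confirm by HPLC, MS, and proton and phosphorus NMR. Aliquot and store dry at −20 °C.

Determine peptide content by quantitative NMR, since water and TFA inflate the weight. Neutralise the assay stock in a phosphate-free buffer, because phosphate inhibits many phosphatases.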